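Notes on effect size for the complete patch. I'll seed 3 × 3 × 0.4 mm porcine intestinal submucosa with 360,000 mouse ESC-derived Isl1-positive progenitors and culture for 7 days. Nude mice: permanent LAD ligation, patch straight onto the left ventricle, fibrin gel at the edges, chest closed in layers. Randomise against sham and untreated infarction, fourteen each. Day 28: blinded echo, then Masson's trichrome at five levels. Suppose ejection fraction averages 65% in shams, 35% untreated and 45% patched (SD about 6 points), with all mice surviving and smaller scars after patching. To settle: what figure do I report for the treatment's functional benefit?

Let's imagine our figure turns out wrong despite good-looking controls, and work backwards. One step that neither control group experiences is having a patch glued to the heart. A 3 mm patch is substantial on a mouse ventricle, so could it injure or splint the wall? Fibrin at the edges is soft and degradable, and serious injury should worsen function, scarring or survival, whereas we see better ejection fraction, smaller scars and no deaths. Constriction could flatter ejection fraction by reducing filling, but going from 35% to 45% at the same stroke volume needs an end-diastolic volume about 22% smaller. A local patch is unlikely to squeeze that hard, and our echo volumes can confirm this. If it supports the wall and limits dilation, that is part of the treatment's effect.

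The other step we can't see is the initial infarct. If patched mice happened to receive smaller infarcts, we would get both better function and smaller scars. But with an SD of 6 and fourteen per group, the standard error of the difference is about 2.3 points, so chance would have to supply more than four standard errors. Everyone survived, which removes survivor selection, and revealing patch allocation only after the ligature is tied prevents a systematic surgical difference.

Do we need a cell-free patch group? We would if we wanted to credit the progenitors, since scaffold and fibrin may help on their own. Our question concerns the complete patch, however, so untreated infarction is the right comparator.

We report a 10 percentage point higher ejection fraction at day 28, 45% versus 35%, with a 95% confidence interval of roughly 5 to 15 points. That is about one third of the 30-point deficit relative to sham, and we attribute it to the cells, scaffold and fibrin together.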